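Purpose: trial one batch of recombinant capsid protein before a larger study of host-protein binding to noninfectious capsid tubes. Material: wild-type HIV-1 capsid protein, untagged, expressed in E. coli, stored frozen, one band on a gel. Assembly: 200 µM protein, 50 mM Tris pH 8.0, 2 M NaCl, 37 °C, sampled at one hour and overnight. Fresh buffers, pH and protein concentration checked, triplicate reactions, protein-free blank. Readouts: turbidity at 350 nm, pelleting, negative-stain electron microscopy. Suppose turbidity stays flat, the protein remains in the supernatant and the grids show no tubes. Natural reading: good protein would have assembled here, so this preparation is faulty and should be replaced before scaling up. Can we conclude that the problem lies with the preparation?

The conclusion requires that competent protein would assemble under these conditions and that assembly would be detected if it occurred.

Detection is well covered. Tubes can adhere poorly to grids or be lost during low-salt washes, but neither problem would keep turbidity flat and leave the protein in the supernatant. Nor is 2 M NaCl dense enough to stop protein assemblies from pelleting. Overnight sampling allows for a long lag, while fresh buffers, checked concentrations and triplicates make a handling error unlikely.

The conditions deserve more scrutiny, since there is no known-good batch alongside. Capsid protein assembles poorly at physiological salt without a cofactor such as inositol hexakisphosphate, but molar salt removes that requirement by screening charge repulsion and favouring association. At 200 µM, or about 5 mg/mL, the protein is roughly tenfold above its dimer dissociation constant and comfortably within the range for salt-driven assembly. Tris adjusted at room temperature will fall to about pH 7.7 at 37 °C, which still permits tubes. Wild-type protein needs neither RNA nor engineered cross-links to form them.

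What remains least established is that a single band represents native, mature capsid protein. A gel would miss a small N-terminal extension that disrupts the hairpin beginning at Pro1, and could also miss oxidation, misfolding or an inhibitor carried over in the stock. However, each of these is a fault of the preparation, so they affect the remedy while leaving the attribution intact. A reference batch would be unlikely to change that judgement.

The proposed reading is therefore justified, although the particular defect would remain unknown. Replace the batch before scaling up, first confirming from the construct sequence that it encodes the authentic mature protein, so that the replacement does not inherit the same fault.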